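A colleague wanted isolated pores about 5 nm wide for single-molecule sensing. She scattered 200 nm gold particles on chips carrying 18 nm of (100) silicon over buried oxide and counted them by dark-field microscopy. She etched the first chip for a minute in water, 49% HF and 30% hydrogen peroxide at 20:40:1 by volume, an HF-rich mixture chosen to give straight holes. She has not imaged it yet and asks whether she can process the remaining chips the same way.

She should change the bath first. It holds about 0.16 M peroxide, roughly eight times what this film calls for.

Her molar ratio, [HF]/([HF] + [H2O2]), is about 0.99, well above the 0.7 recommended for bulk silicon. That rule is insufficient in an ultrathin film. At her peroxide level, large particles can stay on the silicon and travel sideways, cutting slits under 10 nm wide and up to micrometers long. The oxide probably blocks their descent while plentiful oxidant keeps them etching.

I recommend these steps.

1. Mix fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. This keeps HF near 19 M and lowers peroxide to about 20 mM.
2. Keep the 200 nm gold and the dark-field count. In this bath, particles larger than 1.1 times the film thickness detach and leave pores of 4–5 nm.
3. Protect exposed backside oxide and etch a test chip for about 60 seconds under a 10–20 µL drop. Use full HF precautions, because even a small skin exposure can kill.
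4. Survey SEM fields several micrometers wide before zooming in. If there are slits, halve the peroxide at fixed HF and repeat.
5. Inspect the oxide undercuts by differential interference contrast microscopy. Round through-pores give circles, typically 200–300 nm across. Judge by these, since occasional surface tracks appear even in a good bath.
6. Count the undercuts to count pores, and measure pore diameters by TEM.

The support for this peroxide level is qualitative and limited to one HF concentration, so she should recalibrate on test chips if she weakens the HF or changes the doping or catalyst. The remaining chips can follow once the test chip shows round openings.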